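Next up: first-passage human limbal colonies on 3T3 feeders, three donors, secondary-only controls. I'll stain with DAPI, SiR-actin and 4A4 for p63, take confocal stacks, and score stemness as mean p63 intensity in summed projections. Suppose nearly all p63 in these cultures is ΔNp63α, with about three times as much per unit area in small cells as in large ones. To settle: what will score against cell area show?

The comparison depends on whether small and large cells convert p63 into signal in the same way. One concern is that 4A4 recognises all p63 isoforms, so changing isoform composition could masquerade as changing ΔNp63α. With nearly all the protein being ΔNp63α, there is too little of anything else to disturb a threefold difference.

Geometry also differs, since small cells tend to be taller and large ones flatter. A summed projection adds signal through the depth, and its mean over the cell outline measures amount per unit area. That is precisely the quantity you suppose differs threefold, so height needs no further correction. Background does not cancel in a ratio, however, and it accumulates with slice number. Subtracting your secondary-only signal at matched stack depth should leave little compression of the contrast.

Finally, large cells can lie over small basal cells in stratified colony centres and acquire their signal in projection. This would have to affect many scored cells to erase the trend. Your DAPI and actin stacks let you recognise overlaps, restrict scoring to separable cells and exclude feeders.

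Expect the score to fall with cell area, with small cells roughly three times as bright as large ones when averaged over whole-cell outlines, perhaps a little less with residual background. That will be a fair reading of ΔNp63α per unit area. It does not necessarily mean more protein per cell, and its interpretation as stemness rests on the marker's association with clonogenic capacity.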